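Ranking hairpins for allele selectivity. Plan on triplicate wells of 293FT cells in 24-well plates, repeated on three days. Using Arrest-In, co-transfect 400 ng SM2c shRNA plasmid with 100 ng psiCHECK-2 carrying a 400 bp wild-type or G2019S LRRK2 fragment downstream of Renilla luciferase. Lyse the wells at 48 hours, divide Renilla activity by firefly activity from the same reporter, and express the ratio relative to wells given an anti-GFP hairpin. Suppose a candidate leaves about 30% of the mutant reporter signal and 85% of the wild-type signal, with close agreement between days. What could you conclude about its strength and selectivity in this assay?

If this ranking later proved wrong despite three agreeing days, I would look for something shared by every run. Transfection efficiency is a poor suspect, because firefly comes from the same plasmid as Renilla, and the fourfold mass excess of hairpin plasmid means that most reporter-bearing cells should receive both.

Could the reference be misleading me? If the anti-GFP hairpin affected either luciferase, or the candidate acted on the luciferase sequences themselves, the percentages would shift reproducibly. But the two reporters differ by only one base, so such an effect should scale both about equally, provided each is normalised to its own anti-GFP wells. It could move the absolute figures somewhat, but to create a gap of 30% against 85% it would have to distinguish the alleles itself, which is very unlikely.

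The other thing these controls can't see is dependence on dose and context. A guide matching the mutant A faces the wild-type G as a G:U wobble, which can be tolerated, so more hairpin might erode the discrimination. Full-length LRRK2 mRNA may also be more or less accessible than a fragment in an untranslated region. Those differences could matter in neurons, but they don't undermine a comparison at one fixed dose here. Neither reporter is near the floor, and the wild-type signal shows directly that the mismatch is poorly tolerated under these conditions.

I would therefore take the result as it stands. The candidate knocks down the mutant reporter by about 70% and the wild-type reporter by about 15%, leaving roughly 2.8 times as much wild-type as mutant signal. It is a reasonably strong, clearly mutant-selective hairpin in this assay, and it can be ranked against the others on those figures. Whether it does as well on endogenous LRRK2 is the next experiment.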